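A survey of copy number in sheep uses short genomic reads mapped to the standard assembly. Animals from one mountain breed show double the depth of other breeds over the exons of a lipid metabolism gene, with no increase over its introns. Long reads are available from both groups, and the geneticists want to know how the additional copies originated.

Reads from copies missing from an assembly accumulate wherever they resemble it enough to align.

1. Does this profile establish retrotransposition?

No. Complete copies with conserved exons and introns too divergent to align also produce it.

2. What would reveal complete copies?

Genomic alignment of the long reads would show excess coverage across the whole gene, with many more variants in introns.

3. Would finding no long-read excess exclude retrocopies?

No. Standard settings can miss them. Separately realign candidates, including clipped and unmapped reads, with a splice-aware tool, and look for directly joined exons.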